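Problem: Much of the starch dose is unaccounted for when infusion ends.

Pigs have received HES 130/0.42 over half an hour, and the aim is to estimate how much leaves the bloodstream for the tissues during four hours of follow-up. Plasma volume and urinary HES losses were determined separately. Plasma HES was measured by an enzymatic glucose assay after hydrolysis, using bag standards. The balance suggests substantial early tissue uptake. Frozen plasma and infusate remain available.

The usual calculation assigns everything missing from plasma and urine to tissue, but this also counts starch that the assay fails to see. Enzymatic detection misses hydroxyethylated glucose, and HES in blood carries proportionally more of it than HES in the bag. Most of this enrichment develops during infusion, so it mimics immediate escape from the vessels. Expect total-glucose results about 15–30% above the existing values, beginning with the earliest sample and lasting through hour four.

To repair the balance, work through these steps.

1. Reprocess stored plasma beside bag standards, using hot alkali, ethanol precipitation, acid hydrolysis and neutralization. Split each hydrolysate between the enzymatic assay and o-toluidine, which also detects substituted glucose.
2. Check that about 58% of the bag's glucose is unsubstituted, as its label implies.
3. Spike ice-cold blank plasma with infusate and process it without delay. Agreement here, with disagreement after infusion, points to altered polymer. Never force agreement at the end of infusion, because that would preserve the false early loss.
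4. Replace every plasma concentration with its o-toluidine value, especially the first. This is the step that corrects the balance.
5. Obtain the degree of substitution as 1 − U/T from unsubstituted glucose (U) and total glucose (T), before converting either to HES. At each dose, assess the jump from bag to first sample apart from later changes.
6. Recalculate the remainder as dose − (plasma concentration × plasma volume) − cumulative urinary HES. Check whether the urine method also assumed an unchanged polymer. Only then interpret the remainder as possible tissue uptake.

Do not simply scale up the old numbers. Evidence for the range covers only this product in pigs over four hours, and your paired results are the better guide. The substitution estimate reuses those results, so it is not separate proof.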